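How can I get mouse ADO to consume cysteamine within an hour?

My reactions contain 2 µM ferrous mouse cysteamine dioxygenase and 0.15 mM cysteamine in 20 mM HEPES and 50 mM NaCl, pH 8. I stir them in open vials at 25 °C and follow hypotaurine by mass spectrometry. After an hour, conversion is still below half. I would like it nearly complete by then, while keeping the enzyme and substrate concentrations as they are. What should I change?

Make the reaction 55% glycerol by volume. Thickening the solution sounds unhelpful, but glycerol specifically activates this enzyme, most likely by getting cysteamine's amine onto the iron alongside its thiolate. Your present buffer forfeits roughly a factor of seven in kcat/KM.

You are well below KM, so the substrate half-life is 0.693/((kcat/KM)[E]). Using round planning values of 75 M⁻¹s⁻¹ without glycerol and 500 with it, your half-life should drop from nearly 80 minutes to about 12. An hour would then cover five half-lives.

For a 2 mL vial, take 1,376 µL of 80% glycerol, 80 µL of 0.5 M HEPES at pH 8 and 100 µL of 1 M NaCl, allowing for glycerol in your ADO stock. Add water, mix, and equilibrate with air before completing the volume with enzyme and then fresh cysteamine. Keep stirring gently, since oxygen transfer will be slower.

Don't settle for 10%, which gains little, or swap in sucrose, PEG-200 or BSA, which all slow the enzyme. The effect isn't widely replicated, so run 0, 40 and 55% side by side with no-enzyme vials. Dilute your samples and prepare a calibration curve for each percentage.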